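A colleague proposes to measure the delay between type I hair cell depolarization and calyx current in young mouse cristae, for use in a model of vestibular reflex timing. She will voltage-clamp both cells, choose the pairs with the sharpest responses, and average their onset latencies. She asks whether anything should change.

Select pairs by the condition of the hair cell electrode. Some crista pairs give time-locked calyx currents even after presynaptic seal loss, so choosing sharp onsets could mean timing an artifact.

Bracket each run with ±10 mV pulses around −100 mV and a full voltage series, leaving leak subtraction and whole-cell cancellation off. With any internal solution, demand a seal above 100 MΩ, membrane capacity transients and voltage-gated currents, excusing the last only under channel block. Only latencies from runs that pass both times should enter the reflex model.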